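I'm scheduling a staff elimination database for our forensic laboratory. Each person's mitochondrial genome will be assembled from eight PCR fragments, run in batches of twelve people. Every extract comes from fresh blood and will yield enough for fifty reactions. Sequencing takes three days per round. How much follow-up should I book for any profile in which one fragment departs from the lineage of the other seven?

Running out of template is the usual scheduling fear, but fifty reactions leaves plenty. What drives your timetable is that one record combines separately handled pieces. A conflict between pieces doesn't reveal which are misplaced, and a successful repeat vouches only for the piece repeated.

Booking one reaction would assume that the seven are right. They usually are, but if they belong to a colleague, the eighth will reproduce and you will file a mostly wrong profile that could miss that employee's DNA in casework.

Because the lone fragment may be the only authentic one, book a round covering both sides of the conflict, amplified afresh from the original extract. Sequence the entire odd fragment with its overlaps, plus lineage-distinguishing sites in at least one other. With your supply, check all seven. Then reserve a second three-day round for complete resequencing, needed if the odd fragment stands and the majority changes.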